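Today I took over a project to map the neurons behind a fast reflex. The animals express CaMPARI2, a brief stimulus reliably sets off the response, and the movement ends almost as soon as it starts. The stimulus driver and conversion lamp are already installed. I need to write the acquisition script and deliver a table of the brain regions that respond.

Above all, I must make the lamp wait until 500-750 ms after each stimulus. I will begin with 750 ms and a pulse lasting 250 ms. Lighting an animal that has stopped moving feels wrong, but convertibility does not peak at once and then fade. It builds, perhaps through calcium accumulation and sluggish indicator switching, so starting at 250 ms would cost me both signal and agreement between animals.

I should not treat that window as universal, since it comes from zebrafish escapes and findings elsewhere vary. My first run will cover 250, 500, 750 and 1,000 ms, with roughly ten animals per setting and the scoring regions fixed ahead of time.

The script will loop about 100 times at 45-s intervals. Its control version will finish each pulse at stimulus onset, and I will check that reflex rates agree. My table will list log2(R / median control R), using each atlas region's red/green ratio as R. If the expected circuit barely shows, the delay is the first setting I will revisit.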